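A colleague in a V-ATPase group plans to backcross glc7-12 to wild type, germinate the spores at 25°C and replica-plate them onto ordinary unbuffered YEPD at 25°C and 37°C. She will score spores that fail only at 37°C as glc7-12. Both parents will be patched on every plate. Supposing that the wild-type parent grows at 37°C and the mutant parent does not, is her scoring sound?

These growth patterns arise as the allele segregates, normally giving two heat-sensitive spores per tetrad. Such scoring goes wrong on rich medium buffered to pH 5, where glc7-12 grows at 37°C and mutant spores can pass for wild type. Her plates are unbuffered, however, and failure of the mutant parent beside a growing wild-type parent shows that this medium is not suppressing the allele. An additional comparison of media would not change her assignments. She should proceed as planned and score the spores that fail at 37°C as glc7-12.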